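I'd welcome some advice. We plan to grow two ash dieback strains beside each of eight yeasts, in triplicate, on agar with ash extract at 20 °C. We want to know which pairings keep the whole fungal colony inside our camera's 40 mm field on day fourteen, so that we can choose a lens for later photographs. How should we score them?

The obvious score is width, and width calls for care whenever it is taken as evidence of health. It records how far something got, whether or not it is still living. A yeast can kill this fungus yet leave a broad colony, perhaps through delayed lysis, so a search for biocontrol agents based on size alone can lose its killers.

Some of your colonies may well die too. For that to mislead you, though, your decision would have to depend on survival, and a dead colony 45 mm across overflows the frame exactly as a live one does.

Just use a ruler. On day fourteen, measure each colony at its widest, including any pale margin, and list the pairings whose three colonies all fall below 40 mm.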